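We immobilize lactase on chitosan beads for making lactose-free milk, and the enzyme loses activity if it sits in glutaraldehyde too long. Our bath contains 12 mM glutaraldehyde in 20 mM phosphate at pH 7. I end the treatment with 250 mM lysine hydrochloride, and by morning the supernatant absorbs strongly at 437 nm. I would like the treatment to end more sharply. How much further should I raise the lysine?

Raising the dose is the natural move, but lysine hydrochloride brings equimolar chloride, and extra salt may slow the reaction without changing the morning color. You may need less.

Test 20, 50, 100, 150 and 250 mM in bead-free bath at constant pH, reading absorbance every five minutes for thirty minutes. Also run 50 mM with 200 mM NaCl. If that lags behind 50 mM alone, salt contributes. Pick the dose furthest along within the time your enzyme tolerates, wash afterward, and verify with a direct aldehyde assay, since colorless products escape this measurement.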